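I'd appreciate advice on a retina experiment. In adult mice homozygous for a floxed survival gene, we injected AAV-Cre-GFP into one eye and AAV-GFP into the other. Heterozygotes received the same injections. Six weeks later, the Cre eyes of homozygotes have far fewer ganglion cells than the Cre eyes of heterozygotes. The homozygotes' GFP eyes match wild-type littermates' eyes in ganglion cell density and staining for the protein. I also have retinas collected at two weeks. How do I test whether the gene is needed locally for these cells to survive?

You can analyze this as a straightforward local deletion. Doubt arises when an engineered allele fails without Cre, leaving homozygotes deficient throughout the body. Here the GFP eye carries the same two floxed copies in the same animal, and its protein and cell density are normal. The allele works until it is recombined.

Count ganglion cells with a marker such as RBPMS, blind to treatment, in fields at matched distances from the optic nerve head. Average the fields for each retina, then divide the density in the Cre eye by that in the GFP eye. Compare these ratios between homozygotes and heterozygotes, with one ratio per mouse, and report the difference with its confidence interval. The heterozygotes account for any toxicity from Cre.

Use the two-week retinas to check protein loss and identify which cells express GFP. If the ratio is lower in homozygotes, conclude that ganglion cell survival requires the gene in the transduced cells. Name ganglion cells as the site of action only if transduction was essentially confined to them.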